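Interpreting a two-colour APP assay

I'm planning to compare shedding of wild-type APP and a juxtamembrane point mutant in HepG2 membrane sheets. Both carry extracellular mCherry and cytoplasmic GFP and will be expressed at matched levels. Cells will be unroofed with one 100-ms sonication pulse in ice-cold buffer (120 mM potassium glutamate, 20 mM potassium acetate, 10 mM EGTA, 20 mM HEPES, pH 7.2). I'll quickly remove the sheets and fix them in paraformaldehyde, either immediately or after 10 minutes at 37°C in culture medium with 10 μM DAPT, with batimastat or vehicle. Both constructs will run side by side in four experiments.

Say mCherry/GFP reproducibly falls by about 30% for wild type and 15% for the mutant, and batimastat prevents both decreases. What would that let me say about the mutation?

The 10 mM EGTA stands out because it can strip zinc from metalloprotease sheddases. However, exposure is brief and cold, both constructs share it, and cleavage takes place in culture medium. A batimastat-sensitive decrease would itself show that the enzymes remain active, so EGTA doesn't explain the difference.

You could say that the mutation reduces metalloprotease-dependent APP shedding in these sheets, roughly halving the fraction shed in 10 minutes. DAPT keeps the GFP-tagged stub in the membrane, making the falling ratio a fair measure of ectodomain loss, and matched expression makes the constructs comparable. This fits impaired, but not abolished, α-secretase cleavage, although batimastat doesn't distinguish ADAM10 from related enzymes.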